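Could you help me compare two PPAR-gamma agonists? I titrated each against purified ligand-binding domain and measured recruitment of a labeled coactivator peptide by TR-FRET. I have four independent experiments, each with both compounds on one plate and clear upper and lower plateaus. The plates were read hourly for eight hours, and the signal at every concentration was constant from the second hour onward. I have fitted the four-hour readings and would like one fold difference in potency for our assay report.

Divide the four-hour EC50s within each experiment, using R = EC50_B / EC50_A. A value above one means that A is more potent.

Next, take log10 of the four ratios and calculate their mean and standard deviation. The 95% confidence interval is the mean ± 3.18 × SD / 2. Raise ten to the power of the mean and of each limit to get the fold difference and its interval. Report these alongside both EC50s, the fitted maxima and the assay conditions.

A single readout time can mislead when a signal builds up, as secreted luciferase does in cell culture. There, a slower agonist may go on gaining apparent potency after its competitor has leveled off, and you would need curves at several times plus a comparison of onset. Your signal reflects the amount of complex present, and it had stopped changing at every concentration two hours before the reading you fitted. The mixtures had reached equilibrium, so no further timing experiments are needed. One ratio describes these compounds in this assay.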